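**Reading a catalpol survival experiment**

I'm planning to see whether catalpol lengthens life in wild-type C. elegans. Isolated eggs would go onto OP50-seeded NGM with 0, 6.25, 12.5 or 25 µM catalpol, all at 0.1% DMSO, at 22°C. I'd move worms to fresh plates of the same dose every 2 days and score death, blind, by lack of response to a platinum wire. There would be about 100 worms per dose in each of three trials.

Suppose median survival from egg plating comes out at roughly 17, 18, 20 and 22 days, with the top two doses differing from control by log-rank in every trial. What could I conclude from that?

Let's put the gains next to the time available for other explanations. We have three extra days at 12.5 µM and five at 25 µM, counted from the egg, so slower development could be contributing. But at 22°C, reaching adulthood takes roughly two and a half to three days. To explain those gains, development would have to take about twice and nearly three times as long. We would be transferring larvae while the controls were laying eggs, which would be hard to miss. A subtler delay of 10 to 20% buys only about half a day.

Next, could the exposure run down, or act through the food? At 25 µM we have roughly 90 µg of catalpol in a 10 mL plate. That is negligible as nutrition beside about 25 mg of peptone, and unlikely to suppress the lawn enough to starve worms. Live OP50 might metabolise some, but we renew the plates every two days, and any loss would tend to shrink an effect of the parent compound. Bacterial involvement would change the mechanism while leaving the survival gain real.

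We could therefore conclude that catalpol, given from the egg onward, extends wild-type lifespan dose-dependently under these conditions, with medians up about 18% at 12.5 µM and 29% at 25 µM. The one-day gain at 6.25 µM is not established. Most of the extra time is very likely adult life, which noting the first day of egg laying would confirm. Whether adult-only dosing works, and by what mechanism, remain separate questions.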